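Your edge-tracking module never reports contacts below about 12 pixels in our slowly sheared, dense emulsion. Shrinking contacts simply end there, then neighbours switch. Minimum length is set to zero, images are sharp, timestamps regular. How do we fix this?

The cutoff is probably real. In dense, confined emulsions, a contact can collapse while its flat part is still roughly as long as the pockets of continuous phase at its ends are wide, even without adhesion. The droplets then snap into their new arrangement, often between frames, so you may never see the pockets meet as the classical rule assumes. The mechanism is uncertain, and the length may differ in your emulsion. An edge measured between junction centres includes part of each pocket, so it is longer still.

To check, step through the raw frames of ten events with the tracked edges overlaid. If each track lasts until the droplets jump, nothing needs fixing, even if a flat contact remains in the last frame. Record the length just before the rapid collapse as the critical length, and define the event by the change of neighbours. A short recording at a much higher frame rate may catch the collapse itself and confirm where it starts.

If a shorter contact stays visible for several frames after its track ends, the segmentation is probably merging nearby junctions, which can happen before any minimum length filter applies. Reduce any smoothing, dilation or vertex merging distance. Failing that, label the droplets individually and measure where their outlines run together.

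If the overlays are ambiguous, image the same emulsion at twice the magnification. A physical cutoff will move to about 24 pixels, while a processing limit will stay near 12. A physical cutoff should also grow with droplet size and continuous phase fraction, so measure it for each sample, and avoid extending tracks to zero, which would make your event times late.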